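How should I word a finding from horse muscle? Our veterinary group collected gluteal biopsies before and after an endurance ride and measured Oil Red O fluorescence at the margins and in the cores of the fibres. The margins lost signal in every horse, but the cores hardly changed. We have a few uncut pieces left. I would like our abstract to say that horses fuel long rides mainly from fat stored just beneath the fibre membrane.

Oil Red O gives a picture of muscle lipid that is weighted towards the fibre margin. It may stain membrane lipids there, while its high background may conceal droplets. Cores can therefore look unchanged even when they lose as much as the margins, and that error would repeat in every horse.

Cut your remaining tissue before writing that sentence. Put each horse's two biopsies on one slide, fix them, label laminin and fibre type, and apply BODIPY 493/503 for 20 minutes in the dark. Image at 488 nm excitation within about a day. Calculate 100 × stained area / region area for margin and core, using uniform thresholds and both 2 and 5 µm bands, then test the region-by-time interaction.

The warning rests on sparse human evidence, so compare the dyes on neighbouring equine sections, or use electron microscopy.

If the abstract cannot wait, write: "Peripheral Oil Red O staining decreased, although central depletion may have gone undetected." Leave out any claim about a preferred store.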